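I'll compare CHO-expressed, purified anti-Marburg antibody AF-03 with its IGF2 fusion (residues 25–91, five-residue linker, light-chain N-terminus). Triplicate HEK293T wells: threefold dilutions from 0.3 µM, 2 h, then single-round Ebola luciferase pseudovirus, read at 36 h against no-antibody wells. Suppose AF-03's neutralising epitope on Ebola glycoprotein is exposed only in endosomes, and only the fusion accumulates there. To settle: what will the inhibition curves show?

I'll start with the protein itself. Residues 25–91 correspond to mature IGF2, which binds the cation-independent mannose-6-phosphate receptor without needing a glycan, so CHO production should preserve targeting. Could it block the nearby antigen-binding site? It is only about 7.5 kDa, and the light-chain N-terminus lies beside the binding loops, where fusions are often tolerated. Some affinity loss is possible, but it would have to be severe to cancel endosomal enrichment, and it would understate the fusion's advantage. Comparing binding to cleaved glycoprotein would measure any penalty.

In the medium, neither antibody can attach appreciably to the hidden epitope, so neither rides in on the virus. Serum IGF-binding proteins and soluble receptor may capture some fusion, which could shift its curve rightward. Inside, some will be recycled or degraded. But accumulation is given, and antibody left in the medium keeps replenishing that pool. When cathepsins uncover the epitope, the fusion is there to block entry, while nearly all the unfused antibody remains outside. With a single-round virus, luciferase at 36 hours then reflects how many particles got through.

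I expect the fusion to give dose-dependent inhibition, strongest at 0.3 µM and fading through the dilutions, while unfused AF-03 stays near the no-antibody signal, with at most weak inhibition at the top doses. I can't derive the fusion's IC50 or maximum inhibition from these facts, but AF-03 will probably not reach 50% inhibition within this range.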